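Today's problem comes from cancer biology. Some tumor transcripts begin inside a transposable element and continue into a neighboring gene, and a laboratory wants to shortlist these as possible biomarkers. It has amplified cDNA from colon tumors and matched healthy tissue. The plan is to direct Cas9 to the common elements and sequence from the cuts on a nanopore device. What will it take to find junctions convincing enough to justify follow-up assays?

Convincing junctions need many reads, and here depth depends chiefly on the molecules you never meant to sequence. Conventional dephosphorylation leaves their 3′ hydroxyls available, apparently to collect half-ligated adapters. Those then take up a majority of working pores.

You can nearly abolish this by sealing the ends beforehand. Treat 2 µg of cDNA for two hours at 37 °C with 20 U terminal transferase in 50 µL of its buffer, including 0.1 mM ddGTP and 0.25 mM CoCl₂. Stop the reaction with 20 minutes at 75 °C and purify with beads. Proceed through phosphatase, heat inactivation and cleavage. Before tailing and ligation, destroy the bound Cas9 with a thermolabile protease, then inactivate the protease. Exposing the shielded ends improves yield about fourfold and lets you read both flanks.

Remember that ligation can also manufacture junctions. Add foreign DNA with a target site, and measure what fraction of its reads are fused to sample cDNA. Expect a few percent even now. Experience is limited to abundant repeats on R9.4.1, so verify low adapter occupancy on one specimen first.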